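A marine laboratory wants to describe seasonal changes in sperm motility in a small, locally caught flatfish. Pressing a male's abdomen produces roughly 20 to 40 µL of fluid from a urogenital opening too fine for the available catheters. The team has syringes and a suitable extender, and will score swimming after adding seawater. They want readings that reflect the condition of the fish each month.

Pressure that expels milt can also empty the bladder. Urine changes osmolality and pH, and may start the sperm's brief swimming period early. We can therefore write:

Observed motility = original motility × S(t),

where S(t) is the fraction still able to swim after time t in undiluted, contaminated milt.

Sorting drops cannot reliably remove urine, and later dilution cannot restore spent cells. The controllable quantity is t. Dry collection followed by measurement makes it minutes, whereas extender waiting in the syringe brings it close to zero.

Accordingly, preload P = 80 µL, four times the lowest expected yield, right at the tip. Draw each drop into it, including any urine, and mix gently. From the final volume F, milt volume is M = F − P. Add 4M − P of extender, or record the dilution F/M if that amount is negative. Chill and read promptly.

Support for this comes from motility in Senegalese sole. For this species, first try both collection methods on each male, alternating their order, and compare motility immediately and after storage.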